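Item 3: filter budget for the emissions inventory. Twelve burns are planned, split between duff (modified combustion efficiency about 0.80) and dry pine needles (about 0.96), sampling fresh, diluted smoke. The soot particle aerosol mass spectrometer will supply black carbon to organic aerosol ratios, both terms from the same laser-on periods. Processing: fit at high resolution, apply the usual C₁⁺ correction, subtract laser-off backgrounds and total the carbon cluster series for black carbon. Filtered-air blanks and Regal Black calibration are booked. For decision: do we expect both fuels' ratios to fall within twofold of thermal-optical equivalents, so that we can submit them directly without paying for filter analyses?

A particle from flaming pine needles typically leaves the fire as a soot core and gains an organic coating as it cools. Dilution evaporates some coating, but filters on the same diluted stream would see that loss too. In the instrument, the core absorbs the infrared laser light, sheds its coating and vaporizes as carbon clusters, much as Regal Black does. Some irregular particles miss the beam, and taking both terms from the same periods does not cancel that loss. Still, real soot should dominate the cluster signal, making twofold agreement a reasonable expectation.

A duff particle has a different history. At a combustion efficiency of 0.80, it forms by smouldering and usually has no soot core, consisting instead of organic matter that includes tarry, low-volatility brown carbon. Dilution strips the lighter compounds and leaves the tar. If transparent at the laser wavelength, the particle crosses unchanged and is detected only if a heated vaporizer is fitted. If it absorbs even weakly, however, it can warm and begin to char. Char absorbs more strongly, so heating accelerates until the particle releases carbon clusters. The instrument then counts black carbon that it made itself.

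The planned processing would not remove this signal. Laser-off subtraction misses it because charring requires the laser. The C₁⁺ correction handles ordinary organic interference at that ion, but trusts the larger clusters, which char also produces. Filtered air contains no tar, and Regal Black is already carbonized, so neither would reveal the problem.

How much this fresh smoke will char is uncertain, but little is needed. If true black carbon were 0.5 percent of organic mass, misreading just 1 percent of the organics as black carbon would triple the ratio. The same conversion would barely move a soot-rich pine result. Thermal-optical analysis also chars organics, but monitors the darkening and corrects for it, albeit imperfectly.

Twofold agreement therefore cannot be assumed for both fuels. Submit the pine ratios directly, and budget for quartz filters on the duff burns, reporting their thermal-optical ratios instead.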